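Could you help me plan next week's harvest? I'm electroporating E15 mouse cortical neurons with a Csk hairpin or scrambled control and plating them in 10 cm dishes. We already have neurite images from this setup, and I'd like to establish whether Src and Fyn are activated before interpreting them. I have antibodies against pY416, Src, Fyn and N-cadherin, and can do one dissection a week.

The standard choice would be a whole-lysate blot of pY416 over total kinase, but it could miss your effect. Csk restrains kinases at the plasma membrane, and perinuclear Fyn that seldom encounters it probably masks their response. Immunoprecipitating Src or Fyn also combines those populations. I would collect surface proteins with their attached kinases.

**Label the living cells.** Two days after plating, take each pair of dishes to 4°C and rock for 30 minutes in 0.5 mg/mL sulfo-NHS-biotin in PBS. Stop with two washes of PBS containing 50 mM glycine.

**Preserve the complexes.** This matters most, because the label never reaches the kinases and hot SDS would detach them. Harvest in 1% Triton X-100, 150 mM NaCl and 20 mM Tris pH 7.5, plus EDTA-free protease and phosphatase inhibitors. After one hour on ice, sonicate and clear at 5,000 × g for five minutes at 4°C.

**Capture and blot.** Set aside an input aliquot, then mix the remaining supernatant with streptavidin-Sepharose for one hour at 4°C. Wash well with 2 M urea, 150 mM NaCl and 50 mM Tris. Boil beads and inputs for five minutes in SDS sample buffer containing 100 mM DTT. Probe pY416 on one membrane, using constant proportions and unsaturated loads chosen from a dilution series.

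**Compare within dissections.** Divide pull-down pY416 by input pY416, then divide the knockdown ratio by the scrambled ratio. Test those values against one with a one-sample t test, sizing the experiment from a pilot. Plot both signals separately as well, since stronger pull-downs with stable inputs point to local activation.

**Verify the interpretation.** Include an unbiotinylated dish, a cytosolic marker and a streptavidin blot. Probe the pull-downs for Src and Fyn to distinguish phosphorylation from recruitment. Don't normalize to N-cadherin, whose surface abundance can increase with kinase activation.

You will see only kinase that stays bound, and pY416 won't identify which family member responded. The evidence rests on one shRNA, so confirm with a second hairpin.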